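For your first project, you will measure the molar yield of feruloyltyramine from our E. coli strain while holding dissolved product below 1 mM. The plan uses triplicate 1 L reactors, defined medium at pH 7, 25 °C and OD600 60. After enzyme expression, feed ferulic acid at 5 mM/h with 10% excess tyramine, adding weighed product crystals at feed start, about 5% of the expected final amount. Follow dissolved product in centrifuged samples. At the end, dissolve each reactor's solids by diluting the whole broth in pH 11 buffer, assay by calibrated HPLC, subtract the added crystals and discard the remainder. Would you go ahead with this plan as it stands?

I need the moles of product formed per mole of ferulic acid fed. At 5 mM/h, a ten-hour feed, for example, could make 50 mmol, or about 16 g per reactor. With only 1 mM in solution, nearly all of that has to become solid.

Supersaturation is my first concern, since production could pass the limit within twelve minutes. But the seeds are there from the start, and in my example they amount to 2.5 mmol per litre, so they should survive if solubility is below 1 mM. I am assuming that it is, which seems reasonable for this neutral aromatic amide. Whether crystal growth keeps pace is something the centrifuged samples will show directly. They will miss product in the pellet, but they are not my yield measurement, and a few millilitres withdrawn from a litre costs very little.

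Substrate could remain unconverted or be metabolised, tyramine especially. That would be a real reduction in the strain's yield, which I want the result to include. Subtracting the seeds adds little uncertainty, because even a 10% error in them shifts the result by only about 0.5%.

At harvest, product will be in the liquid, in crystals mixed with cells, and possibly on the vessel surfaces. Diluting the whole broth avoids both subsampling a settling slurry and losing crystals with the biomass. At pH 11 the phenols are largely ionised, which should dissolve the product with ample buffer, while the amide will hardly hydrolyse during a short workup. Alkaline phenolates do oxidise in air, but that is mainly a concern if they are left standing. Any crust on the impeller or at the foam line counts among the reactor's solids, so it goes into the same buffer.

I see little risk of a misleading yield and would go ahead as planned, rinsing the vessel into the extract and assaying promptly as I normally would.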